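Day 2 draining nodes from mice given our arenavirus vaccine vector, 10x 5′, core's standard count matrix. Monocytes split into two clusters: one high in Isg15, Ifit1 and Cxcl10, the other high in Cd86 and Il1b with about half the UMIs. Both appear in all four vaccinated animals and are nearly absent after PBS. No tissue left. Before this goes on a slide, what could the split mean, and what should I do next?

My best bet is two real responses to vaccination, one driven by type I interferon and the other by inflammatory activation or maturation. Four animals make it reproducible, but half the UMIs needs explaining. I'd check these in order, all with existing data.

1. The Il1b cluster may be partly damaged cells or another cell type. Compare mitochondrial fraction and genes detected, then check Ly6c2 and Ccr2 for monocytes, S100a8 and Csf3r for neutrophils, and Flt3 and Ccr7 for dendritic cells. Remove any contaminants and recluster.
2. Depth may be driving the split. Downsample to equal UMIs and see whether it survives, then confirm the markers by pseudobulk, paired by mouse.
3. One cluster may carry vector while the other contains bystanders. Arenavirus nucleoprotein can suppress interferon induction, so the Il1b cells are plausible carriers. A standard mouse reference would miss this, so ask the core for the FASTQs and realign with the vector's NP, GP, L, Z and transgene added as genes, counting both strands. Compare the positive fraction in each cluster at matched depth, using PBS, lymphocytes and empty droplets for background.

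Although arenavirus RNAs lack poly(A) tails, the standard 5′ oligo-dT primer captures LCMV and Pichinde vector RNA, so your libraries may already hold the answer. Sensitivity is uncertain in vivo or with non-replicating vectors, so try one vaccinated and one PBS animal first. Zero counts won't prove a cell uninfected, nor will reads prove productive infection. If reads are too sparse, try targeted PCR enrichment from any leftover barcoded cDNA.

If identity and depth hold up, label them "interferon-responsive" and "Il1b/Cd86-high" monocytes on the slide, adding the fraction with vector RNA if it clears background.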